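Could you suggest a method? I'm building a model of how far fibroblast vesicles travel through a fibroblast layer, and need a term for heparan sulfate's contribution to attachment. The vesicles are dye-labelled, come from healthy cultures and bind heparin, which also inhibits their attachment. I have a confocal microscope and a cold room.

The tempting shortcut is to use the blockable fraction, but that lumps together everything a blocker touches. In neurons, gadolinium apparently blocks both a sodium leak and an opposing current, so subtraction misstates the leak. Heparin may likewise affect additional partners, and your term could even get the wrong sign.

Heparan sulfate can act as a barrier despite heparin inhibition, and removing it from fibroblasts or their vesicles can multiply binding by 2 to 2.5. Other labs' results are mixed, so measure the direction yourself. Digest cells and vesicles separately with heparinases I and III, verify removal, and bind for an hour at 4°C. Set gain on a digested pilot, covering 0.1 to 5 times control, and take your term from the digested-to-mock ratios.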